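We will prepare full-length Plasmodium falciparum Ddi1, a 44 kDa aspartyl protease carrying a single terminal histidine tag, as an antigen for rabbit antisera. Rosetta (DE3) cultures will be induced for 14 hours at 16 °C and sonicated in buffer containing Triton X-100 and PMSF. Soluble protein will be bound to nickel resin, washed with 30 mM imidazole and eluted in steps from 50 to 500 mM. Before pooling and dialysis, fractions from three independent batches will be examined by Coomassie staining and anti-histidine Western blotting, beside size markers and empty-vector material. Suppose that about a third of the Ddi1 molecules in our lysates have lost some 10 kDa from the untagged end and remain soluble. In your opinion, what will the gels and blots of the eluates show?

Nickel purification works best on proteins that stay intact, because it selects for an accessible tag and cannot judge the length of the chain attached. Here the clipped molecules keep their tag and remain soluble, so they should bind, survive the 30 mM wash and elute much like full-length Ddi1. Ddi1 also dimerizes, and mixed dimers would make separation by imidazole steps harder still.

A band near 34 kDa could instead be a bacterial protein that sticks to nickel. However, such a contaminant should also appear in the empty-vector eluates and would usually react weakly or not at all with anti-histidine antibody. It would have to be abundant, co-migrating and antibody-reactive to mislead, which is unlikely and largely covered by the planned controls.

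The eluates should therefore show two main bands, at about 44 and 34 kDa, in the same fractions of all three batches. Both should appear on the Coomassie gel and the blot, and be absent from empty-vector material. The blot signals should be roughly two to one in favour of full-length protein, while the fragment should account for a little over a quarter of their combined Coomassie stain. The lost 10 kDa piece will be invisible on the blot and probably washed away. Pooling and dialysis will leave both forms in the antigen.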